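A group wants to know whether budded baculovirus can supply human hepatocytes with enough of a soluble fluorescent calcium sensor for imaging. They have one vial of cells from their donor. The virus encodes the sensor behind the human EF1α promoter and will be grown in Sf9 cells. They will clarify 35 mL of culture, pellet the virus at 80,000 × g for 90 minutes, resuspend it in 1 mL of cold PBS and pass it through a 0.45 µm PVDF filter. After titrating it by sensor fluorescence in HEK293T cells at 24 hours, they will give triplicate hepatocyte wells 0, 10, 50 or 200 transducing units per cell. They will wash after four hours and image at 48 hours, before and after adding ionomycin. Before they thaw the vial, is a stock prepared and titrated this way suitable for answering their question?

With only one vial, the outcome I most want to avoid is dark hepatocytes that merely reflect a bad stock. Baculovirus is an enveloped rod, and hard pelleting can damage it or make clumps that a filter removes. But single particles pass a 0.45 µm membrane, PVDF binds little protein, and the titration comes after both steps. Any losses will therefore be known before thawing. At an illustrative 50,000 cells per well, the whole series needs about 40 million transducing units, a plausible yield from 35 mL of culture.

Could the titre reflect sensor protein carried over from the Sf9 cells? I wouldn't assume that EF1α is completely silent in insect cells. However, a soluble sensor should mostly stay in the discarded supernatant, and it has no membrane anchor to concentrate it in viral envelopes. Traces trapped in particles should be faint beside a day of expression from a strong promoter in HEK293T cells. The hepatocytes are also washed and left for another 44 hours, which makes carryover a poor explanation for a bright, responsive cytosol.

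A unit measured in HEK293T cells need not equal a unit in hepatocytes, and a sensor that is dim at resting calcium may lead to some undercounting. Still, the titration demonstrates that this very stock delivers a working cassette to human cells. Baculovirus enters hepatocytes readily, EF1α is active in them, and a twentyfold dose range allows for a considerable mismatch while offering lower doses if the highest is toxic.

Hepatocyte autofluorescence could pass for weak expression, but the untreated wells measure that background, including any change with ionomycin. A response well above theirs would indicate functional sensor in the cells.

I can't promise that this donor's cells will be bright enough, but that is what the experiment is there to find out. I am fairly confident the stock is suitable, and I would thaw the vial and proceed with doses calculated from the measured titre.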